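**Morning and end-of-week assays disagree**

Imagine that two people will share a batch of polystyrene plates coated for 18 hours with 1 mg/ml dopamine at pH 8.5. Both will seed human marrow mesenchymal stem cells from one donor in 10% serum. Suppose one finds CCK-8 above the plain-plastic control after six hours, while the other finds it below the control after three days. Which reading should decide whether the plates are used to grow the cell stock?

**Likely cause:** Both readings can be correct. With a thick polydopamine layer and nothing over it, these cells anchor more strongly but multiply more slowly. Their signal stays ahead for about half a day and is behind at 24–72 hours, when slower division has left fewer cells. The first reading does not establish better growth, and the second does not establish toxicity.

**Check:** The effect varies between laboratories, so run one shared experiment. Seed coated and plain wells together at no more than about 4,000 cells per well of a 96-well plate. At 6, 24 and 72 hours, measure blank-corrected signal and DNA content, expressing each relative to plain wells of the same age. Confirm a late fall in both with EdU and a dead-cell stain. A fall confined to the signal calls for checking interference or metabolism.

**Remedy:** Dilute the dopamine toward 0.1 mg/ml or shorten coating toward half an hour. Where a thick layer is required, graft collagen onto it, as serum is no dependable substitute. Grow the stock on one of these surfaces, and let late cell number guide the choice.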